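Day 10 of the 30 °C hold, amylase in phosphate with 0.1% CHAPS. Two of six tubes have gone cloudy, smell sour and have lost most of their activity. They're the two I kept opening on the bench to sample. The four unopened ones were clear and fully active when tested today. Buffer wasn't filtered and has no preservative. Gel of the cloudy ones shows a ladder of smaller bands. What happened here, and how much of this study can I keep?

The two tubes almost certainly grew microbes introduced during sampling. Unfiltered phosphate buffer with protein and no preservative will support growth at 30 °C, and CHAPS won't prevent it. Growth explains the cloudiness and sour smell, while microbial proteases explain the ladder and lost activity. Simple heat aggregation wouldn't smell, and a protease in your enzyme preparation should have affected all six.

You can keep the main finding, that the amylase retained full activity for 10 days at 30 °C, but you lose the time course.

- Keep today's results from the four unopened tubes as your day 10 point. Run them on a gel beside starting material, since a nicked enzyme can remain active.

- Exclude the two cloudy tubes and record why. Treat their earlier readings as indicative only, because you can't tell when growth began. The day 0 values still stand.

- Treat the four good tubes as at risk now that they have been opened. To continue, divide them aseptically into sterile single-use tubes and note the handling change.

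For confirmation, look at a drop of the cloudy material under phase contrast, which takes minutes. Also plate about 100 µL from all six on LB or tryptic soy agar for two or three days at 30 °C. Clear tubes can still carry organisms, and some of those make their own amylase, so continue only with tubes that plate clean.

If you need the intermediate points or a formal stability claim, start a repeat now. Pass the enzyme solution through a low-binding 0.22 µm filter, measure baseline activity afterwards, and fill three sterile screw-cap tubes per time point so that each is opened only once. Include buffer blanks and reference aliquots at −80 °C. Adding 0.02% sodium azide is useful if the intended use allows it, but it inhibits peroxidase, so rely on sterile handling if your assay is peroxidase-coupled.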